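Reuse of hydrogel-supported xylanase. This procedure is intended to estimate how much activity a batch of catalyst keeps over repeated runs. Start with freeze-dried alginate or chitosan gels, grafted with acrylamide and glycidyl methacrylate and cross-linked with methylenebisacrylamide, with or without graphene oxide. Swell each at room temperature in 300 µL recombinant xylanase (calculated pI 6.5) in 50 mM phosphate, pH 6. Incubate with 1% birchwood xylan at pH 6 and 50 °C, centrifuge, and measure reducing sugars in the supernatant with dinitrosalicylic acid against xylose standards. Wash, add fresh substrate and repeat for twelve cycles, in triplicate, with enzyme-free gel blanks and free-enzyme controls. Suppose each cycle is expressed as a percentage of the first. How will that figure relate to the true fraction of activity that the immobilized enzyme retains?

Let's follow the enzyme. Swelling draws it into pores and leaves some on the surface, with no wash before cycle one. Glycidyl methacrylate could anchor it, but surviving epoxides react slowly with lysines at pH 6 and room temperature. Near its pI, the enzyme has little net charge to grip either polymer, and phosphate screens that further. Graphene oxide may adsorb some. We should therefore expect appreciable escape into warm substrate.

How much does that matter? Xylan is bulky and enters the gel poorly, so escaped enzyme works more effectively than buried enzyme. It makes sugar in cycle one and then leaves with the supernatant. Neither control corrects for this. If it supplies half the initial signal, perfectly stable bound enzyme eventually reads as 50% retained.

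Centrifugation could also carry insoluble xylan and trapped sugar forward, inflating later readings, but washing should make this the smaller effect.

We should expect the percentage to understate retention by the truly immobilized enzyme, with an early drop followed by a slower decline. It describes the batch's practical output, mixing washout with inactivation. To separate them, we prewash until release stops, reset the baseline, and check whether gel-free supernatants keep producing sugar with added xylan.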